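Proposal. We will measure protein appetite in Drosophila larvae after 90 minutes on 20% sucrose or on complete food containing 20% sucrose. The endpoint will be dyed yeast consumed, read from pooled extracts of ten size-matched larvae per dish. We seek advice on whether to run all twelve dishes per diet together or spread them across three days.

Review. Body size could distort intake, but the larvae are matched for it.

Replication helps only if the contrast isolates the intended need, and a sugar-only diet can impose an additional one. At this strength it probably dehydrates larvae, and their faster crawling subsides on water alone. A claim about speed would therefore need its own rescue test, whatever the yeast intake showed.

For the sugar to mislead here, it would have to raise the measured endpoint independently of missing protein. But the endpoint is yeast intake, which stays normal on complete food with the same sucrose, precisely the control proposed. An increase can be read as protein appetite.

Keep the two groups as written. Run four dishes per diet on each of three days, treating the dish as the replicate and the day as a block.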